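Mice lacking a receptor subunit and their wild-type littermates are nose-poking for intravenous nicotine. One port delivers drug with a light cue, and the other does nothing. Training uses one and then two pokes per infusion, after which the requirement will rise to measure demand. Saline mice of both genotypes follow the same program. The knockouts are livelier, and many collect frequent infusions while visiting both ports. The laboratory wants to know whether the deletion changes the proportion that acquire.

The scoring rule follows from how pokes become infusions. A mouse making R pokes, with a fraction p at the active port, earns roughly pR/F infusions at ratio F. When F is small, a lively mouse can get ample drug with p near one half. As F grows, wasted pokes become costly and a preference may emerge. An even split during training is therefore ambiguous, and dropping every such mouse can exaggerate a genotype difference. The decision for these animals must wait for escalation.

Exploration and the light also generate pokes without drug, at rates that may differ by genotype. The intake threshold must therefore come from concurrent controls instead of a fixed count.

Together these points give a procedure to specify in advance.

1. Beginning at session three, average each mouse's counts over rolling three-session windows.
2. For each genotype and window, compute L = saline mean + t × SD/√n, the upper 95% confidence limit for n controls with n − 1 degrees of freedom.
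3. After ratio 2, exclude catheter failures. Mice above L with at least twice as many active as inactive pokes advance as acquirers.
4. Advance the other mice above L as well. If they attain 2:1 over a preselected escalation window, count them as late acquirers and use their demand data. L no longer applies, because infusions fall as F rises.
5. Classify mice with low intake or no eventual preference as non-acquirers.
6. Present acquisition after ratio 1, after ratio 2, and including late acquirers.

The supporting evidence is sparse and comes from rats, and practice, exposure, and age all increase with price. Check your own result by tabulating failed criteria, scoring saline mice for false positives, and estimating demand with and without late acquirers. Compare intake in all mice and in acquirers alone, since similar acquisition rates can conceal unequal consumption.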